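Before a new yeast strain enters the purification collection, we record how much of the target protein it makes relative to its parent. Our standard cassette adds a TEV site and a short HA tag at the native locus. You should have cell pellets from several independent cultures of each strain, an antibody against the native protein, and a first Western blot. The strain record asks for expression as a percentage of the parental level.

Directly comparing bands is customary, but even small tags can smear them, making normal abundance look low. Evidence is limited, so test each strain.

1. Lyse without SDS, heat or cysteine-alkylating inhibitors, because these inactivate TEV.
2. Incubate both strains' lysates with and without TEV, so the parent reveals any nonspecific loss.
3. Confirm that HA signal disappears from the protein, because leftover tag could still distort detection.
4. Blot all four conditions together and record the cleaved, loading-normalized tagged/parent ratio as a percentage, because it compares like with like.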